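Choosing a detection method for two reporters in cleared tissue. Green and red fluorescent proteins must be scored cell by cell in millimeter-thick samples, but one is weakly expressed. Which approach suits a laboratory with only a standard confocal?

I'd immunolabel both reporters and clear with iDISCO+, putting the weak one in far red (Alexa 647), where autofluorescence is lowest, and the strong one in Alexa 568. The procedure quenches native fluorescence, so both need staining.

Use primaries from different species and cross-adsorbed secondaries, allowing four to seven days each at 37°C. Check methanol compatibility on thin sections first, and include reporter-negative and single-reporter controls with all antibodies present. Some rabbit anti-RFP antibodies also recognize EGFP, so replace yours if it labels green-only cells.

Image sequentially with a 10x or 20x objective with over 1 mm working distance, using 2 to 3 µm steps. Mount in ethyl cinnamate in a sealed glass chamber to protect the optics.

Cut one sample through to check central staining. If penetration is poor, use conjugated nanobodies or 300 µm slices. CUBIC with native fluorescence is simpler, but only if the weak reporter remains clearly visible.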